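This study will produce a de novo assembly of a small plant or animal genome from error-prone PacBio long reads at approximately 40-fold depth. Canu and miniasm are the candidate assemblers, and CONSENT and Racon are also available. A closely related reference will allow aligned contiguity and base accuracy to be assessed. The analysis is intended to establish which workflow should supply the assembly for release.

**Inputs.** Read preparation will be chosen per assembler. Canu will receive uncorrected reads and perform its own correction. A common CONSENT-corrected input might appear fairer, but bypassing Canu's correction this way reduces its NGA50 over tenfold on real Arabidopsis and simulated C. elegans reads, and can remove about a third of the assembly.

**Miniasm arms.** Because advance correction can also reduce miniasm's contiguity, two arms will be run. One will assemble CONSENT output. The other will assemble uncorrected reads and then be polished with Racon, as its contigs would otherwise keep the reads' error rate.

**Completeness screen.** Total span and span in contigs longer than 50 kb will each be divided by the expected genome size. A large shortfall after external correction will send that workflow back to uncorrected reads ahead of any parameter search.

**Selection.** Since a badly fragmented assembly can pass that screen, every remaining candidate will be scored for NGA50 and for mismatches and indels per 100 kb. We will release the assembly with the highest NGA50 among those with acceptable base accuracy.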